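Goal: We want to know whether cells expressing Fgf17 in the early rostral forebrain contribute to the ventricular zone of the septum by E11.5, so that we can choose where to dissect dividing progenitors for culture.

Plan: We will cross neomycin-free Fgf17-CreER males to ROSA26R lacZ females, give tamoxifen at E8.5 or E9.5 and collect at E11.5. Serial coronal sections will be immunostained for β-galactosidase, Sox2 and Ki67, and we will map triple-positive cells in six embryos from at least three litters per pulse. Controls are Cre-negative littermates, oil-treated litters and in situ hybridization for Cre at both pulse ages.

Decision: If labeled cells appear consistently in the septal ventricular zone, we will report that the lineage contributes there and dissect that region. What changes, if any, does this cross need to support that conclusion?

By E11.5 the descendants of Fgf17-expressing cells may include both dividing progenitors and young neurons, and we need a reporter that remains visible in the progenitors. ROSA26R suits that purpose. Its locus is active in both, and recombination is inherited, so division will not dilute the label away and cells need not keep expressing Fgf17. Two to three days should be ample for β-galactosidase to accumulate. Sox2 and Ki67, together with position beside the ventricle, then identify the cells we hope to culture.

Tamoxifen will label only some of the expressing cells, and it acts over roughly a day. That would matter if we were estimating the lineage's share of the septum, assigning an exact time of origin or interpreting an empty region. Our claim is only that the lineage contributes, and incomplete labeling cannot create that result. For the same reason, it does not matter whether the cells moved into the septal territory or were there from the outset.

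False labeling would be more serious, but our controls cover the plausible sources. Oil-treated litters reveal recombination without tamoxifen, Cre-negative littermates reveal antibody background and reporter leak, and the Cre in situs show whether the driver is in the expected rostral domain at each pulse. The neomycin cassette is gone, so it cannot disturb expression, and bringing CreER through the father avoids carryover in the egg. Serial sections from six embryos across at least three litters make it unlikely that one oblique cut or oddly staged litter will mislead us.

The dissected tissue will also contain progenitors from other lineages, but we are using the map to choose a region and are making no claim of purity. We can be confident that consistent triple-positive cells, with clean controls, would support the stated conclusion. The cross needs no changes, and we should go ahead as planned.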